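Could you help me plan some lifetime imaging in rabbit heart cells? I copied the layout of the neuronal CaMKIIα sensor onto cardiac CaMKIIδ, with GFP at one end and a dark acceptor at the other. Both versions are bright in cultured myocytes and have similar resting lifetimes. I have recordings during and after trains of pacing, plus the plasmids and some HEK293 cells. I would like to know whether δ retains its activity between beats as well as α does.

First find out whether your δ sensor forms holoenzymes. CaMKII stays active through phosphorylation between neighbouring subunits, so tags that hinder assembly should shorten responses and reduce buildup across beats. Matching brightness cannot exclude this, and normalizing cannot correct it. The layout that α tolerates appears to disrupt β. That evidence comes from cell-line lysate, so δ needs its own test.

1. Express each sensor and a singly GFP-tagged reference of each isoform separately in HEK293 cells for two days. Sonicate in buffered saline and ultracentrifuge.

2. Run the supernatants on a Superose 6 size-exclusion column, detecting fluorescence at 507 nm with 475 nm excitation. This is the decisive measurement. Compare the peak area near the reference with that of later peaks, which contain smaller species. Exclude cleavage on a denaturing gel.

3. Cross-check the lysates by fluorescence correlation spectroscopy alongside a monomeric control. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is the diffusion time and w and z are the lateral and axial focal radii measured with beads. With two-photon excitation, D = w²/(8T). Expect roughly 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, but trust your own controls, and remember that one value can hide a mixture. Coexpress increasing proportions of untagged subunits to probe coassembly.

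4. Image mutants in myocytes. Disabling calmodulin binding should abolish the response, and removing the autophosphorylation site should speed decay. If your sensor already decays like that second mutant, it may lack sustained activity.

5. If assembly is poor, change linkers, move tags or add untagged δ, then repeat sizing and pacing. Native subunits might already provide partial rescue in myocytes. A difference that vanishes with restored assembly points to an artefact, while one that survives may be real. Calibrate amplitudes separately.

Until these checks pass, describe any difference as one between sensors, with assembly as a possible cause.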